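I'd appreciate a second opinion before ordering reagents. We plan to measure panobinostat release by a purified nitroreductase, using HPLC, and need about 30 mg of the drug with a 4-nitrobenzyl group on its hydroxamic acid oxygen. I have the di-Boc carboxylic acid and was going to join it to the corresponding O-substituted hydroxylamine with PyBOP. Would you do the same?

Yes, I would. The mask that calls for a different plan is 1-methyl-2-nitroimidazol-5-ylmethyl, whose alkoxyamine is unstable, so that one is installed by alkylating the protected hydroxamic acid. Yours is nitrobenzyl. Its alkoxyamine survives preparation with hydrazine, can be isolated and couples well. Switching routes would only cost you another step on the scaffold and the certainty of attachment through oxygen.

Buy O-(4-nitrobenzyl)hydroxylamine as its hydrochloride, or make it by alkylating N-hydroxyphthalimide with 4-nitrobenzyl bromide and cleaving the phthalimide with hydrazine. Both the bromide and hydrazine need careful handling in a hood.

Dissolve your protected acid in dry THF, add triethylamine and PyBOP, and then add a slight excess of the alkoxyamine. If you use the salt, include enough additional base to free it. Stir at room temperature and follow consumption of the acid by TLC or LC–MS. Purify the hydroxamate, confirm it by NMR, and remove the Boc groups to obtain your enzyme substrate. Go ahead and order the coupling reagents.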